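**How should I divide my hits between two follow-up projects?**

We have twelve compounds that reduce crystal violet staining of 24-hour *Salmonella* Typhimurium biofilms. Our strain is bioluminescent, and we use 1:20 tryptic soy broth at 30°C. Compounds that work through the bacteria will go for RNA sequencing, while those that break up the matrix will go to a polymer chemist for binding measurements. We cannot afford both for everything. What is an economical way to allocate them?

**Best answer:** Sort them by whether they disperse a reversibly silenced biofilm. Everything depends on achieving real silence. With sodium azide at the customary 0.02–0.2%, cells can still respond, and you could send your best sequencing candidates to the chemist. A realistic starting point is 6% (w/v) for 2 hours.

1. Make the azide in your dilute broth, using 0.60 g per 10 mL final volume for 6%. That much could kill a person. Weigh it in a fume hood and keep it away from acid.
2. Calibrate on grown biofilms, because the suggested dose has not been widely tested. Swap their medium for a 0.5–10% series, with azide-free controls, and measure luminescence at 15-minute intervals, ideally overnight.
3. Take the smallest dose and shortest pretreatment that put the signal at background for the duration of your assay.
4. Pretreat, then replace the liquid with each compound or its vehicle, both with and without azide. Do not let additions dilute the azide, since the cells can recover.
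5. Incubate for 2 and 4 hours, watching a second plate to verify suppression in the presence of every compound.
6. Wash thoroughly before staining and any acidic step. From blank-subtracted crystal violet readings, calculate percent remaining as 100 × compound / matched vehicle. Check that azide by itself has preserved the biomass.

Send a compound for sequencing if it fails under azide but works again after removal. This recovery is your key control, because it shows that the film can still respond. Send it to the chemist if it works despite confirmed suppression. Hold back any that work in neither condition, and check viability and their activity on films that never saw azide.

Before spending the budget, add viable counts and an equimolar salt control, which is 5.4% sodium chloride for 6% azide. Light reports ATP only indirectly, and renewed dispersal does not mean that every cell survived.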